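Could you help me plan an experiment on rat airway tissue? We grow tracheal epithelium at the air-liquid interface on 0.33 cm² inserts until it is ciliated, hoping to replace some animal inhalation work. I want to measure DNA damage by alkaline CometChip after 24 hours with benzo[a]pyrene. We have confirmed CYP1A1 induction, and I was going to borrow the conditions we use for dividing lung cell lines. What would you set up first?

First find out how much repair inhibition your tissue tolerates. Benzo[a]pyrene may look inactive unless hydroxyurea and AraC keep repair gaps open. However, the usual 1 mM/10 µM combination itself increases control damage in differentiated human bronchial cultures. Slow division is therefore no reason to add more.

I would make 0.25 mM/2.5 µM your middle condition. That figure comes from limited human-cell work and needs checking in rat tissue.

1. Supply hydroxyurea/AraC basally for all 24 hours at 0/0, 0.125/1.25, 0.25/2.5, 0.5/5 and 1/10 (mM/µM).
2. Rinse off mucus. Give half the inserts in each group 25 µL of 30 µM benzo[a]pyrene apically, which is about 0.57 µg/cm². Give the rest the matching vehicle, buffered saline with 0.5% DMSO.
3. Dissociate promptly and record each insert's median tail DNA.
4. Reject combinations that cause cytotoxicity or lift vehicle values past 20–30%. From the remainder, pick one with a clear benzo[a]pyrene response.

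Then run your dose curve with and without that combination, giving both arms their own controls.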